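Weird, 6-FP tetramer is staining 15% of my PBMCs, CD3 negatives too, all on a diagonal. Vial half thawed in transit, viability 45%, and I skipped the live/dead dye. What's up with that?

That's almost certainly dead cells. They soak up tetramers and antibodies nonspecifically and are more autofluorescent, which gives you a diagonal regardless of CD3. The partial thaw explains the 45% viability, and without the dye, plenty of those cells will have landed in your gate.

The best fix is a vial that stayed frozen, so ask for a replacement and treat anything else in that shipment as suspect. If you have to use these cells, give them DNase I (about 100 µg/mL for 15 minutes, without EDTA) and filter out the clumps. Stain with a fixable viability dye in protein-free PBS, then Fc block before adding tetramer. Spin the tetramer at top speed in a cold microfuge for five minutes first to remove aggregates.

Gate on live, single, CD14-negative, CD19-negative, CD3-positive cells, where 6-FP staining should fall to around 0.1% or less. If it stays high on healthy cells, titrate the tetramer down or try another lot.

For the file you already have, a tight lymphocyte gate and excluding events that are bright in an unused channel will give you a rough look, but I wouldn't report MAIT frequencies from it.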